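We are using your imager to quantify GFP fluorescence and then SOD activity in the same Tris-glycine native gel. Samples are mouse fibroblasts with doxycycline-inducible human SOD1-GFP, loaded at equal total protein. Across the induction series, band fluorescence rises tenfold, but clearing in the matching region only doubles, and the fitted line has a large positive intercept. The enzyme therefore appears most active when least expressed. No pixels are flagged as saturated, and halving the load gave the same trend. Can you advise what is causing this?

The likeliest cause is endogenous mouse SOD1, which can migrate too close to SOD1-GFP to measure separately and is invisible in the fluorescence scan. It contributes the same clearing to every lane, producing the positive intercept and inflating activity per unit fluorescence most at low expression. Halving the load reduces both enzymes together, so the trend remains.

To check for overlap in your system, run parental cells beside uninduced and fully induced samples on duplicate gels. Parental cells matter because inducible promoters can leak. After scanning GFP, soak one gel in 5 mM hydrogen peroxide for 30 to 60 minutes, rinse, and stain both. Parental clearing at the fusion's height indicates mouse SOD1 if peroxide removes it, or SOD2 if it persists. Try a longer run or a gradient gel to separate it from the fusion. If mouse SOD1 still overlaps, use SOD1-tdTomato for zymography, as it separates better, and recheck against the parental lane. GFP remains fine for imaging and denaturing immunoblots.

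The stain may also be compressing the response, since clearing can plateau without saturating any pixels. Run five twofold dilutions of your highest sample and work within the proportional range. There, you can subtract the parental signal or use the slope against fluorescence to estimate relative specific activity.

If corrected activity per unit fluorescence still falls with induction, copper loading may be limiting, as GFP fluoresces whether or not SOD1 is metallated. Try 25 to 50 µM copper sulfate during induction, checking viability.

Should the background remain too large, capture the GFP fusion on anti-GFP beads and measure it with a WST-1 assay.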